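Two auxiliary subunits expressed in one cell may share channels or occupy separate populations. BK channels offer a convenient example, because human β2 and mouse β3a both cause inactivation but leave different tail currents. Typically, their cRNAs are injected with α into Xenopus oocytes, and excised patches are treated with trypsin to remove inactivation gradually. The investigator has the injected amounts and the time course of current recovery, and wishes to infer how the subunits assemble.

Assembly models require the proportions incorporated, which can differ greatly from those injected. Mouse β3a expresses well alone and inactivates two to three times faster than human β2, yet an equimolar mixture behaves essentially like β2. Expect even a fourfold β3a excess to restore only about half the slow tail.

A useful series therefore spans β2:β3a ratios of 1:4, 1:8, 1:12 and 1:24, with β2:α near 1:1. The effective β2 fraction is p = sQ2/(sQ2 + Q3), where Q denotes an injected amount and s is the advantage of β2. Using the same stocks and oocyte batch allows one s to serve throughout.

Single-β controls supply the digestion time constants, which must be distinct, and hence the domain survival probabilities a = exp(−t/τ2) and b = exp(−t/τ3). Steady current, normalized after complete digestion, follows [1 − pa − (1 − p)b]^4 under random mixing and p(1 − a)^4 + (1 − p)(1 − b)^4 under segregation. Fit each expression to the whole series, varying only s, and inspect the residuals at every ratio.

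The evidence for this pair favors mixing without proving independence. Other subunits or expression systems need their own titration.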